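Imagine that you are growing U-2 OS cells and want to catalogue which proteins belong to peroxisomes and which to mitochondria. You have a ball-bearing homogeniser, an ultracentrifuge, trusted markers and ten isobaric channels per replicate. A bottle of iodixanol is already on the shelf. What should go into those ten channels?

Use nine successively harder pellets from a gentle lysate, finishing around 120,000 × g, plus the supernatant. These organelles can band together in 8–18% iodixanol yet pellet quite differently, probably because sedimentation scales with diameter squared. Your weak spots will likely be peroxisomes against endoplasmic reticulum, reticulum against plasma membrane, and lysosomes against mitochondria. Now, experience varies between laboratories. Mouse liver peroxisomes, pelleted first, band well below mitochondria in denser iodixanol. So run a pilot and confirm that your two marker sets have different profiles.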